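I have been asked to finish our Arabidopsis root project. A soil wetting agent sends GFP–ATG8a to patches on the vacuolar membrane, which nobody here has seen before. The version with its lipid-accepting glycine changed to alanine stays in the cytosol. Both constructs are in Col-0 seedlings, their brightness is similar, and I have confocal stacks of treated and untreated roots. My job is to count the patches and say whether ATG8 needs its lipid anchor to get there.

These seedlings still make their own ATG8 and lipidate it. If that protein takes the available sites first, the mutant could look diffuse despite being able to bind. Counting more roots won't settle this. I need both reporters in plants that cannot lipidate ATG8.

I'll cross each separately into an atg5 null and confirm by immunoblot that lipidated ATG8 is absent. All four lines will get vehicle, wetting agent or starvation. Starvation should induce puncta only with the normal reporter in Col-0. I'll subtract each line's own vehicle count, since atg5 plants can accumulate aggregates.

If both reporters respond in atg5 roots, the anchor is dispensable, whatever the mutant did in Col-0. I'd check with a vacuolar membrane marker that the patches are in the right place. If only the normal reporter in Col-0 responds, and the membrane looks intact in atg5 roots, a requirement is supported.

The evidence for this masking comes from one human cell line, and competition is an untested explanation. The crosses will show whether it applies to roots.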